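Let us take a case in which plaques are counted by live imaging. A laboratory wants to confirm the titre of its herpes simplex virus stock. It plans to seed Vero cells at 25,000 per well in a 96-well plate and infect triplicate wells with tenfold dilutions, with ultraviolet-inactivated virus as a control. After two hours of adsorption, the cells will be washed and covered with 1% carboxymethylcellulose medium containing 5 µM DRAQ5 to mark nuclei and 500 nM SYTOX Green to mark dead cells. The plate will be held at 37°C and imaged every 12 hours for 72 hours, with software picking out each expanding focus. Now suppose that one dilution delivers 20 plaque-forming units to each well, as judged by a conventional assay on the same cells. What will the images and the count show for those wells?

At first sight, we expect about 20 foci per well. The viscous overlay keeps spread local, so each infectious unit should produce a growing patch of rounded cells that later turn green as their membranes fail, while the ultraviolet controls remain intact.

That expectation assumes that the dyes leave the infection alone. SYTOX Green is largely excluded from living cells, so it is of little concern. DRAQ5, however, is an anthraquinone related to the anticancer drug mitoxantrone, and it enters living cells and binds tightly to their DNA. A concentration of 5 µM is suitable for staining shortly before imaging, but continuous exposure interferes with transcription and DNA replication, arrests division and becomes toxic. Here it is present for 72 hours, starting just after the virus enters. Herpes simplex virus must transcribe and copy its own double-stranded DNA in the nucleus, and a plaque needs several successive rounds of this in healthy neighbouring cells.

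We should therefore expect foci to be stunted or absent, while nuclear abnormalities and green dead cells accumulate across the monolayer over the following days. The ultraviolet controls will deteriorate too, which points to the medium as the cause. We cannot say exactly how quickly this will happen, but the software will have few expanding foci to find and a rising background to confuse it.

To repair the assay, we would omit DRAQ5 during growth, follow foci by transmitted light and SYTOX Green, and add the nuclear stain only at the end. We would check those counts against dye-free wells, reading early enough that plaques have not merged.

As planned, the wells will most likely show widespread dye toxicity and well under 20 true plaques, possibly none, so the count cannot confirm the titre.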